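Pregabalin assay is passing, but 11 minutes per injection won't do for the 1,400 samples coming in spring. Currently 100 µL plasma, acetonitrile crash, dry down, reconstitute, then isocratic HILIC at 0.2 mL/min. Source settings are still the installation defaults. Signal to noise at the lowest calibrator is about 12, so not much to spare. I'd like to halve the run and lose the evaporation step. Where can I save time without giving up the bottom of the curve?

Try raising the flow to 0.4 to 0.5 mL/min and injecting the acetonitrile supernatant directly. Assuming a 2.1 mm column and enough pressure headroom, that gives about 4.5 to 5.5 minutes, and the extract already suits HILIC.

Tune the source first, since that's your likeliest spare sensitivity. Tee pregabalin into mobile phase at the new flow and adjust temperature, gases, probe position and spray voltage. Check cone or declustering voltage too, because pregabalin readily loses water in the source. Confirm by signal to noise in an extracted low calibrator.

Especially with an unheated probe, faster flow and more nebulizing gas may shift pregabalin from m/z 160 into its acetonitrile adduct at 201, so scan through the column at both flows. If 201 dominates despite stronger drying and less nebulizing gas, test it as precursor, using a skeletal fragment and the labeled standard's adduct.

Then crash 100 µL plasma with 300 to 400 µL acetonitrile. If you currently reconstitute in 100 µL, that's up to fivefold more dilute, so try 2, 5 and 10 µL injections, stopping when the peak broadens. Aim to keep signal to noise above 10, with precision and bias within 20%.

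Monitor phospholipids at m/z 184 over consecutive injections, since late ones can land on the next sample's peak. If they suppress it, use a phospholipid removal plate or a brief aqueous flush, allowing for re-equilibration.

If pressure or sensitivity limits the flow, try a column half as long. Failing that, keep the dry down in 96-well plates, since halving the run alone saves about 128 hours. Leave time for partial revalidation, including matrix effects and carryover, before spring.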